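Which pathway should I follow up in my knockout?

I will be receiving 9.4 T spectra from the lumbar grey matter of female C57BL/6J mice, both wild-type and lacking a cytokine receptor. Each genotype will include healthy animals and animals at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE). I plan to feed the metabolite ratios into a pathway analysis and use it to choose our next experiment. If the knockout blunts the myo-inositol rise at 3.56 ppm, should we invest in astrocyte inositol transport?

Settle what that peak contains first, because pathway software will accept whatever name you give it. In this tissue, it includes a lot of glycine, whose fitted ratio to creatine is about fourfold that in brain. Peak EAE raises fitted glycine by some 30% in wild-type mice. The likeliest explanation is that glycine dominates the peak and really increases, as it does in tissue assays, although some extra myo-inositol could be miscounted as glycine. You could end up pursuing the wrong molecule.

Ask for the raw spectra, and fit them with both glycine and myo-inositol in the basis set. Quantify from data acquired at an echo time of 14 ms. At 30 ms, glycine remains detectable, which helps identify it, but myo-inositol is too unreliable for you to exclude an increase.

A reasonable starting choice, though not a demonstrated optimum, is to fit 0.2 to 4.2 ppm and discard estimates with a fit standard deviation above 15%. Tally the discards for each genotype and condition. Expect myo-inositol to fail in most wild-type EAE mice. Do not enter those failures as zeros or treat the few survivors as evidence of stability. Nor can its 4.06 ppm resonance show stability, since that is faint and sits beside lactate, which seems to increase in EAE.

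Next, repeat the fits without glycine and compare residuals. Check the correlation between the glycine and myo-inositol estimates from the full fit as well, because a clean residual does not prove separation.

If glycine improves the fit and is reliable and separable in every group, report its increase as probably glycine. Otherwise, or if you receive only areas, label the variable glycine plus myo-inositol and assign it to neither pathway.

Gliosis does occur in EAE, but this peak cannot show that your knockout reduces it. Your decision depends on each compound's change, so assay both in cord tissue before funding the transport work.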